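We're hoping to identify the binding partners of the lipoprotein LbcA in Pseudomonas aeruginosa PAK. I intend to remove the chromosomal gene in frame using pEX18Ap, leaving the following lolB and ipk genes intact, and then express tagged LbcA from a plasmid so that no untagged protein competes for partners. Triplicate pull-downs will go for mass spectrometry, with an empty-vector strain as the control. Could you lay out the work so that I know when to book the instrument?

The two genes behind your target, lolB and ipk, are essential, and that puts your host strain at risk. In PAK, pEX18Ap exchange does not yield the in-frame lbcA deletion. It does yield a viable replacement with the gentamicin cassette aacC1, but only with the cassette facing the same way as the operon. That contrast comes from hands-on experience, without a tally of attempts, but plan around it. Otherwise you could spend weeks recovering wild type and wrongly decide that cells need LbcA.

1. Clone two alleles now: your in-frame deletion, and co-oriented aacC1 between flanks of about 0.5 kb.
2. Introduce each plasmid into PAK and isolate integrants.
3. Resolve both sets side by side without gentamicin, counterselecting on LB agar with 10% sucrose.
4. Screen about 50 segregants of each by colony PCR.
5. If an in-frame mutant turns up, check its lolB and ipk expression and use it. Expect instead to move on to the cassette replacement.
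6. For the isolates you keep, confirm loss of the vector's carbenicillin resistance and verify the new allele by PCR.
7. Introduce a plasmid carrying lbcA alone, with a marker other than gentamicin resistance. Attribute a phenotype to LbcA only if this reverses it, since the replacement could also affect the neighbors. Compare your tagged version with that control.

For the cassette strain, a few precautions are sensible though untested. Choose a cassette with its own promoter and no terminator, include gentamicin when counterselecting specifically to recover the replacement, leave the cassette in afterward, and measure the downstream transcripts.

Start both constructs this week, and put tagged lbcA on a vector compatible with a gentamicin-resistant host. Book the mass spectrometer once the verified null carries that plasmid, and use the same null for your empty-vector control.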